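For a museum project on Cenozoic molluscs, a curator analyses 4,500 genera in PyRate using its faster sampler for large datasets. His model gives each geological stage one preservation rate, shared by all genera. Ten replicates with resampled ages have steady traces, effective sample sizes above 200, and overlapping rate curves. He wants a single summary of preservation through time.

**What would cast doubt on well-behaved chains in an analysis this big?** Running the Gibbs sampler with Gamma variation among lineages (-mG) would. That combination can strand individually stable replicates at widely separated preservation rates.

**Does that apply to these molluscs?** It does not. All genera share each stage's rate, so -mG is off. Under such a model, Gibbs estimates are nearly identical to Metropolis-Hastings estimates.

**What comes next?** Since his curves already overlap, he discards burn-in, combines the ten posteriors, and presents stage means with credible intervals, noting the shared-rate assumption.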